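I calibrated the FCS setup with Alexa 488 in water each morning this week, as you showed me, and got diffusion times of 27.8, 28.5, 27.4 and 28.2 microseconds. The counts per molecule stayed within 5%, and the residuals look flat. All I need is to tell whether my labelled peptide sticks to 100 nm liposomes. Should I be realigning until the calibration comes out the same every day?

No, your calibration is fine. Those values average 28.0 microseconds and all lie within about 2% of that, which is ordinary daily variation. A one degree change in temperature alone shifts diffusion in water by about that much. Keep the morning check, and realign only if the diffusion time moves by about 10%, counts per molecule drop by 15 to 20%, or the residuals develop a pattern.

The effect you are looking for is far bigger. A 100 nm liposome diffuses at roughly 4 to 5 square microns per second, so on your setup it should give about 2.5 milliseconds, compared with perhaps 50 to 150 microseconds for free peptide.

Measure the peptide alone at around 10 to 20 nM, then hold that constant and add liposomes from about 1 µM to 1 mM total lipid in threefold steps. Allow 10 to 15 minutes to equilibrate, and take ten runs of 10 to 20 seconds for each sample. Binding will appear as a millisecond component that grows with lipid concentration. Fit two components, fixing the fast time from the peptide alone and the structure parameter from that day's calibration.

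Include unlabelled liposomes alone at the highest concentration to check background, and free dye with liposomes to check that the label isn't doing the sticking. The peptide alone should show no slow component or large spikes, which would suggest aggregates. Use low-binding tubes and a passivated chamber, since peptides readily disappear onto surfaces at these concentrations, and watch for a falling count rate.

If you later want an affinity, remember that species contribute according to their brightness squared, so liposomes carrying several peptides exaggerate the bound fraction. For a yes or no answer, a slow component that grows with lipid and is absent from the controls is enough.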